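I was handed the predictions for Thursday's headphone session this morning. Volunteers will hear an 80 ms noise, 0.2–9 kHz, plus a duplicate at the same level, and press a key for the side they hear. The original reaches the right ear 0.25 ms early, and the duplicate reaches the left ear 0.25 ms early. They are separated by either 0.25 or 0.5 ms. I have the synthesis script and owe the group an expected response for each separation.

Even flat noise fluctuates deeply after cochlear filtering, and in these mixtures timing leans leadward on rises and lagward on falls. Averaged phase would show me nothing, yet the overlap favors the lead, perhaps because rises count more.

Could levels overrule that? I'll plot 2|cos(πf(D±T))| across all frequencies f, with separation D, T = 0.25 ms, and plus for the right ear. At 0.25 ms the left is never weaker, so I'll predict left. At 0.5 ms the advantage alternates, so I'll predict right, although 500–750 Hz points strongly left.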